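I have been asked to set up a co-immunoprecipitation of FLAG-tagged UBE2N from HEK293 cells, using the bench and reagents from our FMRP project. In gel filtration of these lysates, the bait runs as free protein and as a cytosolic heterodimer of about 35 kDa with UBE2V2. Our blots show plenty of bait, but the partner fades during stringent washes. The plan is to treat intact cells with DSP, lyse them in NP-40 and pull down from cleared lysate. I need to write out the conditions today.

I will use a conventional dose, 1 mM DSP, for 30 minutes at room temperature.

I would choose differently for a bait that self-associates or sits on ribosomes, as FMRP does. Millimolar DSP can send such proteins into the pellet, probably by tying large RNA-protein assemblies into networks, and a dose near 10 µM is then the better start. My bait runs as a monomer and a small soluble dimer, so that concern does not apply. Cutting the dose a hundredfold would only risk leaving the partner unlinked.

These are my steps.

1. I will grow matched dishes of tagged and untagged cells, plus a tagged dish that receives only DMSO.
2. Just before use, I will dissolve DSP in dry DMSO at 25 mM, which is 10.1 mg/mL.
3. I will wash the cells twice with PBS to remove competing amines, then incubate them for 30 minutes in PBS containing 40 µL of stock per mL of final volume.
4. I will quench with 20 mM Tris, pH 7.5, for 15 minutes.
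5. I will lyse on ice in 25 mM Tris, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol. Reducing agents stay out because they cleave DSP.
6. I will clear the lysate, save some input, bind the rest to anti-FLAG beads and wash as before.
7. I will elute, reduce the samples and blot for both subunits.

The input lanes will give me the routine check on bait recovery. If the crosslinking helps, more UBE2V2 should survive the washes than in the DMSO sample, with little in the untagged control. Nothing about this bait calls for changing the ordinary protocol.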